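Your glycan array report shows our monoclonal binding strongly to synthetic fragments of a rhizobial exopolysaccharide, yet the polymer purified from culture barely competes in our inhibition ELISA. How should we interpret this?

Most likely, the antibody recognises an epitope that our synthetic fragments display well but that is scarce or masked in your polymer. The array result alone doesn't establish binding to native exopolysaccharide.

I'd consider these explanations in order:

1. The substituents differ. Native acetyl, succinyl or pyruvyl groups may hide the epitope. Try mild deacylation with 10 mM KOH for about five hours at room temperature, then neutralise and retest. Pyruvate survives this and needs mild acid.
2. The epitope is terminal. Long chains offer very few ends per microgram, so test a low molecular weight fraction or partial hydrolysate.
3. Binding depends on presentation. Dense array spots can make weak binding look strong, and the linker may contribute.
4. The preparation contains less exopolysaccharide than assumed. Cyclic glucans or medium mannans can inflate sugar measurements, so check by NMR or composition analysis.

The quickest test is to titrate soluble fragment, ideally with and without linker, alongside untreated and deacylated polymer up to about 1 mg/mL. Use antibody at half-maximal binding, since excess hides competition. If the linker-free fragment inhibits, the assay works and the difference lies in the polymer. If nothing inhibits, suspect avidity or assay conditions.

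Should that remain ambiguous, compare binding to unpurified wild-type and exopolysaccharide-deficient cultures by dot blot before using the antibody as a native probe.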